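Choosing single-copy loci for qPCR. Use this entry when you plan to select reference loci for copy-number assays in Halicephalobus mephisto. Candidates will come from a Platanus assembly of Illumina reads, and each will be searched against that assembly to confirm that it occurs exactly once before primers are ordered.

1. Assemble with several settings before counting hits. Shattered drafts of this nematode swell by about half while omitting real sequence, making copy counts unreliable.
2. Total each draft at 200 bp and 1 kb cutoffs, because most surplus lies between them.
3. Measure SNPs per base using BWA-MEM and BCFtools. Swollen drafts fall far below GenomeScope's heterozygosity estimate from the raw reads.
4. If a sharp length drop accompanies low heterozygosity, change the setting or assembler and rebuild, since filtering deletes true genes. Pick loci from a draft that passes.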